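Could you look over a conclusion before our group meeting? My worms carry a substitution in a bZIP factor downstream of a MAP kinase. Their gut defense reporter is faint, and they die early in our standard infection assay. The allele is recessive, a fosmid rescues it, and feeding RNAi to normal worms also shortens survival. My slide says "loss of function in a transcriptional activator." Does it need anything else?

Hold that label and feed the RNAi to the mutant itself, alongside wild type and empty-vector controls. Verify knockdown and score fluorescence apart from survival. If the gut brightens, the mutant protein is actively suppressing expression.

A factor that signaling normally turns from repressor to activator can jam as a repressor and still be recessive and rescuable. Removing it also blocks induction, so early death fits either explanation.

Then establish its normal role by measuring endogenous targets in nulls and wild type, both infected and uninfected. For now, write "recessive missense allele."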